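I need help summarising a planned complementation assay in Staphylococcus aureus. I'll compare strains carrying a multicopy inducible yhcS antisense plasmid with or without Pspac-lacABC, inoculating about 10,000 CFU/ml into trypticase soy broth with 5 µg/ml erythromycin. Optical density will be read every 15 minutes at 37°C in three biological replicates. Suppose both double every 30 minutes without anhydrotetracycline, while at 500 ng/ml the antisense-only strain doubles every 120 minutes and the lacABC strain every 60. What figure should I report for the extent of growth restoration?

The calculation should use growth rates, because doubling time is the reciprocal of rate and distorts the fraction recovered. Both uninduced strains grow at 2 doublings per hour. With inducer, the antisense-only strain grows at 0.5 and the lacABC strain at 1. Knockdown therefore costs 1.5 doublings per hour, of which lacABC recovers 0.5. Using doubling times directly would give 67%, overstating the recovery of growth rate.

Anhydrotetracycline can inhibit growth as well as induce the antisense. At 500 ng/ml, any direct effect should be modest and shared by both strains. If it lowered the attainable rate by an illustrative 10%, to 1.8 doublings per hour, restoration would move only from 33% to about 38%. It would have to halve normal growth for the rescue to be complete, which is unlikely at this dose.

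The inducer also degrades, particularly in light, and the small inoculum means that the slowest culture needs roughly 20 hours to become readable. Loss of induction or outgrowth of escape mutants could then steepen its curve. However, a sustained 120-minute doubling time shows that strong inhibition persists, so a covered plate and a fit to the log-linear region should suffice. Erythromycin is present throughout, and the identical uninduced rates argue against an appreciable difference in selection or plasmid burden.

The figure to report is about 33% restoration of the lost growth rate, calculated as (1 − 0.5)/(2 − 0.5). A suitable summary is that lacABC partially restored growth, shortening the induced doubling time from 120 to 60 minutes and raising the growth rate from 25% to 50% of the uninduced value.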